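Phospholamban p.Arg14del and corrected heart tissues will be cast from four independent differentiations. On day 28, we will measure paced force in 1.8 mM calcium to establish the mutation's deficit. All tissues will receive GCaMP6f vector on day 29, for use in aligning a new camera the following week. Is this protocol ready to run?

Batch variation is the obvious concern, and four differentiations address it. A reporter given to every sample also invites scrutiny, because it can reshape the difference being measured. A tagged tracer fragment, for example, can conceal a mutation's effect on yeast prion aggregates. Sustained GCaMP6f likewise narrows this force gap, slightly weakening controls and strengthening mutants, probably through calcium buffering.

To do that, however, it must be in the cells before or during the measurement. Yours arrives a day afterwards, so the deficit comes from sensor-free tissue, and aligning a camera makes no claim about disease. Proceed as drafted:

1. Record day 28 force at the same pacing rate in both lines.
2. Report one minus the mutant-to-control ratio, accounting for batch.
3. Transduce all tissues on day 29.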